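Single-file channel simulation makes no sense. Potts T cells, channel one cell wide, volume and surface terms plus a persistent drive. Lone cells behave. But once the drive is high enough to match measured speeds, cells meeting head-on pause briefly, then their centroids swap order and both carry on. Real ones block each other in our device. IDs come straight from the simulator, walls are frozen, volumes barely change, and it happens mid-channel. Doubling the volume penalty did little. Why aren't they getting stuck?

Most likely the cells are fragmenting and passing through each other. Standard Potts updates don't keep a cell connected, and the volume term counts pixels wherever they are. A strong drive can pay the surface cost of the cells interleaving, after which each grows on the far side and shrinks on the near side. Volume hardly changes, which is why doubling that penalty did little.

The other good candidate is that they squeeze past intact. A channel one cell wide is still several pixels wide, so each cell can thin to half width and elongate if the surface constraint is soft or its target generous.

To tell these apart, rerun one collision, saving the ID lattice every Monte Carlo step. View it enlarged and coloured by ID, and count each cell's connected components using only edge-sharing neighbours (face-sharing in 3D). Substantial separate pieces during the swap mean fragmentation, whereas two continuous strips side by side mean squeezing.

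For fragmentation, add a connectivity constraint that rejects any copy that would split a cell. If yours uses a finite penalty, make it much larger than the drive's energy gain per copy. Restricting copies to nearest neighbours also helps, and you can keep a larger neighbourhood for contact energies. Check again afterwards, because connected cells may then start squeezing.

For squeezing, set the target surface near that of a lone cell in the channel, stiffen the surface term in twofold steps, and raise the contact energy between T cells so that a long shared boundary is costly. Also check the channel width against your device. If they still pass, give each cell a stiff nucleus wider than half the channel.

These changes can alter speed, so refit the lone cells, then confirm blocking over twenty or so collisions. If it only holds at a lower drive, keep that drive and assign fewer seconds to each step, rescaling persistence and other rates to match.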